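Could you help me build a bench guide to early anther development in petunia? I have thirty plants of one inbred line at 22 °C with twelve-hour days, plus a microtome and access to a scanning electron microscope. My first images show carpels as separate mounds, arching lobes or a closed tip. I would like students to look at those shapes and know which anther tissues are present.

Floral organs change at different rates, so one lingering shape can accompany several states of a neighboring organ. In short-day tobacco, carpels remain unfused for about two days after the inner tapetum appears. Even that figure has narrow support, and petunia needs its own calibration.

1. Obtain both kinds of observation from every bud, because this matters most. Take a dental impression before fixation, image the cast and section the original. Score carpel shape, inner tapetum and outer tapetum independently. Tips that retain distinct epidermises are still unfused.

2. Measure each pistil, using sections for those under 3 mm.

3. Reserve other plants for daily corolla measurements. Check that log length rises linearly with similar slopes in successive flowers. If it does not, skip the age calculations and use pistil length alone.

4. Choose a reference length R within that exponential phase. A corolla reaches it at t = t2 − (t2 − t1) × ln(L2/R)/ln(L2/L1), where L1 and L2 are the lengths bracketing R at times t1 and t2. The interval between successive flowers reaching R is a plastochron. Average these by flower position, since they can change substantially along a cyme.

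5. For each harvested cyme, calculate the plastochron index, n + ln(Ln/R)/ln(Ln/Lnext). Here n is the position of the youngest flower longer than R, Ln is its corolla length and Lnext is that of the next younger flower. Align cymes by converting index differences to days with the appropriate plastochrons, then subtract one interval after another to age the younger buds.

6. Plot every feature against age and pistil length, keeping buds whose organs seem out of step.

Admit a carpel shape to your guide as a predictor only if it falls on one side of the anther event. Otherwise, give students a calibrated pistil length range. Print the line and growing conditions on the guide, and recalibrate when either changes.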